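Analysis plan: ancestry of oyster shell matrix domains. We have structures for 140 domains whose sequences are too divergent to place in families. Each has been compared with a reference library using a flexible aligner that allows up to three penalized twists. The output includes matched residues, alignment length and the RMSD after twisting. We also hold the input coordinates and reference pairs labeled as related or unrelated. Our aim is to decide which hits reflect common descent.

The reported RMSD was measured after fragments moved independently. Unrelated domains share short motifs, so twisting makes them fit well too, even with a twist penalty. We will therefore retain the residue matches, discard the fragment transformations, and superpose all matched Cα atoms from the input coordinates with one rotation and translation, rejecting no outliers. For N matches, the score will be this rigid RMSD minus mN, with low values favoring homology. We will choose m and the cutoff to reject the most unrelated reference pairs while retaining 90% of related ones.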